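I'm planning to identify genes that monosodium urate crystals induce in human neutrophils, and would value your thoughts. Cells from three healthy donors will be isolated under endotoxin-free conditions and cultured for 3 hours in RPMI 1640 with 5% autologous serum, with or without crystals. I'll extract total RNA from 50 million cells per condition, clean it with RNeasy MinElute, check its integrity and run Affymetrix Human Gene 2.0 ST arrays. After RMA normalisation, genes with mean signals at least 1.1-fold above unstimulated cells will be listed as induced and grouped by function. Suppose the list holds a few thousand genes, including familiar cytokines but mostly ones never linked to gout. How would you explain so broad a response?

Before looking for biology, compare your cutoff with the measurement scatter. A 1.1-fold rise is only 0.14 on the log2 scale. As a rough estimate, culture, extraction and hybridisation together give a standard deviation of 0.15 to 0.25 per sample, even after allowing for donor. With three samples per condition, the mean difference then has a standard error of about 0.12 to 0.20. Your threshold sits only about one standard error above zero, so roughly 13–25% of unchanged genes would pass. Across some 25,000 genes, that is around 3,000 to 6,000 hits, enough to supply your whole list. To keep chance hits to a few hundred, the standard error would have to be about 0.06, which is optimistic for primary neutrophils.

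RNA supply should be adequate, since 50 million cells give roughly a few micrograms and labelling needs about 100 nanograms. However, neutrophils leave many genes silent, and those probes still report fluctuating background. Without an expression filter, they will contribute many apparently novel genes. RMA does not remove this scatter, and good RNA integrity does not protect against it.

Could the response really be broad? Three hours allows both direct induction and secondary cytokine signalling, so hundreds of real changes are plausible. Strongly increased cytokines are probably real, but they don't validate genes that barely clear the cutoff.

I would explain the breadth mainly as noise admitted by the 1.1-fold rule, surrounding a smaller true inflammatory response. Don't interpret the unfamiliar genes or their functional groups as new gout biology yet. Remove probes near background, use a donor-paired moderated test such as limma with false discovery control, and prioritise changes of at least 1.5- to 2-fold. Swapping the treatment labels within individual donors will give a rough sense of how many genes pass by chance. Then confirm the interesting survivors by RT-qPCR in new donors.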